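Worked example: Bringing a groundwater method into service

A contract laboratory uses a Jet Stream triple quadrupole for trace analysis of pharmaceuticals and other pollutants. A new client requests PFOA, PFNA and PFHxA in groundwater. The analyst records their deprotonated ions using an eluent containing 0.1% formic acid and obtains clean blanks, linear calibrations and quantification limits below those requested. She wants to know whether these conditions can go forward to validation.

Every analyte here is a perfluorinated acid measured in negative mode. That matters because the large penalty for using formic acid depends on compound class. It arises with sartans measured as [M+H]+, most of which can respond about ten times more strongly on this source with 1 mM ammonium fluoride. For perfluorinated acids, exchanging the additives generally alters the response by well under twofold. The analyst already meets her limits, so she should retain the eluent and proceed with ordinary validation of recovery, precision and matrix effects.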